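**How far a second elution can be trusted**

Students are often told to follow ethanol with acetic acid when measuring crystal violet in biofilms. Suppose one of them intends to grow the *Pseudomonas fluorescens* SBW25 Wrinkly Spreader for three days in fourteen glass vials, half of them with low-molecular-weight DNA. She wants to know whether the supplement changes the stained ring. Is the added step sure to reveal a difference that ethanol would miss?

In this system the step works, although the size of the difference will not be identical in every run. Growth with the DNA leaves more dye on the glass after ethanol, while the ethanol readings stay near control values. Acetic acid releases retained dye and can show a roughly twofold excess. She should read the ethanol, drain all fourteen vials, add 5 mL of 10% v/v acetic acid to each for 1 hour, and read again at 570 nm. She should then report treated against control separately for each solvent.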